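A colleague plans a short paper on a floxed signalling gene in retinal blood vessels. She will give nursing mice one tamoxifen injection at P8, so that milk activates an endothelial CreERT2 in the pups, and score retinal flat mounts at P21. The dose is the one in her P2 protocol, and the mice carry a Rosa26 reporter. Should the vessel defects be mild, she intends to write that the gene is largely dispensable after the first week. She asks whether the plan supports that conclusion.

It does not yet, because mild defects are also what a barely induced knockout would give. After one maternal injection, measured Pkd1 deletion in kidney is roughly 20–30% for induction at P1–P2 and about 1% at P8–P10, perhaps because Cre activity or access to the locus changes as pups mature. Liver cyst formation holds up between P5 and P10, so she cannot infer the retina's behaviour from another organ. Nor will the reporter settle it, as Rosa26 need not recombine in step with her gene. She should add the following work.

1. Give her regimen at P2 and P8 in separate litters. Use about three pups per group, drawn from different litters, with uninduced controls, and harvest all at P21.

2. Isolate retinal endothelial cells so that other cells do not dilute the signal. If her experimental mice carry a null allele that distorts copy counts, use Cre-positive flox/+ littermates.

3. Run duplex droplet digital PCR with amplicons inside and outside the floxed region, at 100 ng DNA per 25 µL where yield allows. In flox/+ cells, percent deletion is 200 × (1 − R/R0), with R the inside/outside ratio and R0 its wild-type value.

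4. Confirm both groups with a calibrated recombined-junction assay. Excised DNA can survive for months as circles that the inside amplicon still detects. The ratio can therefore understate deletion, and not necessarily equally in the two groups.

5. Design the P8 measurement for 1% deletion or less. That moves a heterozygote's ratio by just 0.005, so scarce DNA should go to junction counting first. Merge wells to at least 100 positives for about 10% counting error, and set the detection limit with undeleted controls.

If deletion is adequate and similar at both ages, she can argue that milder defects reflect stage. If it is lower at P8, she should hold the claim, change the dosing or the day, and remeasure before writing.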